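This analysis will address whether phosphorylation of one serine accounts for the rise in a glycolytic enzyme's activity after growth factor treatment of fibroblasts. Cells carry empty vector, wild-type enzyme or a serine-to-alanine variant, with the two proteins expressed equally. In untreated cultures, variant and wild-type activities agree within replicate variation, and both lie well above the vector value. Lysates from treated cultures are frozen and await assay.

We will proceed with the alanine variant. Alanine misleads when it destroys resting activity, as reported for phospholipase D1 Ser-505, where glutamine is used because it preserves function. Here, vector-subtracted resting activity already matches wild type, so no other replacement is needed.

We will compare the two proteins with and without growth factor, presenting absolute activities and fold changes. Loss of the response in the variant will count as support for regulation through this serine, provided that the upstream kinase is still activated and phosphorylation of the variant is reduced.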